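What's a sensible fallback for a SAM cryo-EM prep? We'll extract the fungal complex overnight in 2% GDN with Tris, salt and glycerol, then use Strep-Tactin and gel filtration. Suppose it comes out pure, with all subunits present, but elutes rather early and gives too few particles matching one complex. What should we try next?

Pure but oversized material suggests self-association. Proteins taken out of a bilayer can touch along faces that were previously kept apart, and mild buffers do little to stop them. SAM's barrel edges join to make inverted dimers with open gates. Tighter fraction cutting would throw that protein away, and refining the pairs would leave the gate's conformation in doubt.

Start again from membranes with 200 mM arginine in the solubilization, wash and elution buffers, checking pH. Omit it for gel filtration. This enriches single complexes, probably by reducing nonspecific attraction.

For alternatives, heat purified protein with various additives from 20 to 95 °C at 1 °C per minute, following unfolding and aggregation against buffer and water controls. Heat stability doesn't establish copy number, so test each hit from extraction onward, including lower doses, and let blue-native PAGE decide.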